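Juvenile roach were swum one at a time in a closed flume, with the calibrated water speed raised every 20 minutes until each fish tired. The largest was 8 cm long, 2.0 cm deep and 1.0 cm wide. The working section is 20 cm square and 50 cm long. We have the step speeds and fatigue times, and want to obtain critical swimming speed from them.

A fish occupying a fraction b of the section leaves 1 − b for water, so mean speed beside it becomes U/(1 − b). Near 9% blockage, uneven acceleration and restricted tail beats probably combine to cause early fatigue, which is why about 2% is preferable.

Here b = (π × 2.0 × 1.0/4)/400, or 0.4%, with over six body lengths available, so the calibrated speeds stand. Credit the last completed speed U, plus the increment ΔU weighted by the minutes t endured in the final step: Ucrit = U + ΔU × t/20.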